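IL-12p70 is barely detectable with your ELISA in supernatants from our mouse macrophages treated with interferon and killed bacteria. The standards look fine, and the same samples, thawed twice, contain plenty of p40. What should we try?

Most likely your cells are making very little p70. It needs both p35 and p40, and macrophages secrete p40 in great excess while p35 is limiting. Good standards suggest that the assay itself works. I would try these in order:

1. Check the interferon and its timing. IFN-γ promotes p35 expression, whereas IFN-α and IFN-β often suppress IL-12 when added with the bacteria. IFN-β given 8 to 12 hours earlier can instead raise p40, at least with live M. tuberculosis, but is unlikely to rescue p70. Prime with mouse IFN-γ at 10 to 20 ng/ml for 12 to 16 hours before adding the bacteria, and leave it in. Human IFN-γ will not work.

2. Strengthen the stimulus. Killed bacteria can be weak p70 inducers, especially if they act mainly through TLR2. Try 10 and 100 per cell, with IFN-γ priming followed by 100 ng/ml LPS as a positive control. Use about 200,000 cells in 200 µl, collect at 18 to 24 hours and assay undiluted.

3. Relieve suppression by IL-10. The macrophages' own IL-10 strongly restrains IL-12, even with IFN-γ present, so include primed wells with an IL-10 receptor blocking antibody at 10 µg/ml, plus an isotype control.

4. Rule out losses in the samples. Two thaws are unlikely to explain everything, but could reduce an already weak signal, so freeze single-use aliquots at −80°C.

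The quickest check, before setting up more cells, is to spike a midrange amount of p70 standard into an existing supernatant and into assay diluent. Recovery of about 80 to 120% points to low production. Poor recovery suggests interference, in which case prepare the standards in your culture medium and test a twofold sample dilution.

If even the LPS control stays negative, try bone marrow dendritic cells stimulated with IFN-γ and CpG to confirm that the kit detects native p70. Some macrophages, particularly RAW 264.7, make almost none. You may then need a high-sensitivity assay, supported by Il12a qPCR at four to six hours. Avoid using p40 as a substitute, since it also occurs free, as a homodimer and in IL-23.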